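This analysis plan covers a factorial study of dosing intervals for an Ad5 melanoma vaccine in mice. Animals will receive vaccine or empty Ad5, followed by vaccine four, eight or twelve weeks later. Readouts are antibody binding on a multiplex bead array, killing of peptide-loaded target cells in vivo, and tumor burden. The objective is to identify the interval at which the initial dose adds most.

Every interval will also include a buffer-first arm, which will be its primary comparator. Previous Ad5 exposure generally suppresses antibody and CD8 responses to encoded antigens, so ranking intervals against empty vector could reward whichever interval impairs the controls most. We will therefore rank them by vaccine-first minus buffer-first. Empty-first minus buffer-first will be estimated separately for log antibody signal, killing and tumor burden at each interval. Because published findings conflict, and antibodies occasionally increase, we will check each vector effect with two-sided tests and confidence intervals.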